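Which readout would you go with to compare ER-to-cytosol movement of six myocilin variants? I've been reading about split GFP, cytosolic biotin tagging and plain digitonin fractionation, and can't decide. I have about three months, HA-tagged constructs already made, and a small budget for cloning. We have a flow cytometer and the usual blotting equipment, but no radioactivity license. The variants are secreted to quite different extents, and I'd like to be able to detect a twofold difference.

I'd go with split GFP by flow cytometry, then confirm the most interesting variants by digitonin fractionation. Flow gives you the replication needed to resolve a twofold difference, and the cloning is cheap.

Add GFP11 on a short linker after the C-terminal HA tag, or at the free C terminus if your HA is elsewhere, and check that secretion is unchanged. Use HEK293T cells stably expressing cytosolic GFP1-10, or cotransfect it. Start with 100 to 250 ng of myocilin plasmid per well of a 12-well plate, plus a little mCherry plasmid. At 24 to 48 hours, treat with vehicle or 10 µM MG132 for four to six hours, since dislocated protein is normally degraded quickly. Collect 10,000 transfected cells per sample in at least four independent experiments.

Because secretion differs, a retained variant may look brighter simply because more of it sits in the ER. Compare median GFP within a matched mCherry gate, and report it both alone and relative to intracellular HA. Blot the medium and whole cells lysed in SDS, as mutant myocilin is often Triton-insoluble.

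Include GFP1-10 alone for background, GFP11-tagged NHK antitrypsin as a positive control, and each variant without its signal peptide to check that aggregation doesn't hide the tag. A p97 inhibitor such as CB-5083 should reduce the signal, which helps distinguish dislocation from failed ER import.

Pilot wild type and one strongly retained mutant in the first month, leaving the second for the panel and the third for confirmation. If the signal is too weak, switch to an acceptor peptide with cytosolic BirA. A streptavidin gel shift then gives the labelled fraction within each lane, even for protein that later aggregates, though you must block labelling after lysis. Digitonin alone is best if cloning stalls, but it misses insoluble material and slight ER leakage can swamp a twofold change, so always blot for a soluble luminal marker such as PDI.

Whenever you fractionate, clear the supernatant at 100,000 g for 30 minutes and check that it lacks ERGIC-53. Transport vesicles stay in a 16,000 g supernatant even when PDI is absent, so your better-secreted variants could look more cytosolic than they are. Without an ultracentrifuge, check that trypsin digests the myocilin with no added detergent.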